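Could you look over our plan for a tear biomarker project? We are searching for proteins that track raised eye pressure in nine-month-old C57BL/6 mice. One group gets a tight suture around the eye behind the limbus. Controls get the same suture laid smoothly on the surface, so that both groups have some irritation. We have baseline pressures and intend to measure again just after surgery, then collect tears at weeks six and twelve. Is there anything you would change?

I would change the control fit and the pressure schedule. A smoothly seated suture can leave a rat's pressure normal at first, then drive it up persistently within three to five weeks, even once the eye has stopped growing. If your mice behave similarly, real markers would appear in both groups and you might discard them. The evidence is sparse and does not cover mice, so check it as follows.

1. Tie pilot controls with generous slack, leaving obvious clearance over the conjunctiva when the knot is secured. Go by that clearance, since forceps also fit under a snug thread.
2. Photograph them and follow pressure for no less than five weeks. Match your study controls to those that stay at baseline, retying any that sit flat.
3. Measure both groups awake each week, at the same time of day, through the last tear collection.
4. Commit beforehand to a standard, such as at least 80% of each control's readings below 20 mmHg, after confirming that this suits your colony. Review each eye's time course and disclose removals.
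5. Include spare mice, because slack does not guarantee normal pressure.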